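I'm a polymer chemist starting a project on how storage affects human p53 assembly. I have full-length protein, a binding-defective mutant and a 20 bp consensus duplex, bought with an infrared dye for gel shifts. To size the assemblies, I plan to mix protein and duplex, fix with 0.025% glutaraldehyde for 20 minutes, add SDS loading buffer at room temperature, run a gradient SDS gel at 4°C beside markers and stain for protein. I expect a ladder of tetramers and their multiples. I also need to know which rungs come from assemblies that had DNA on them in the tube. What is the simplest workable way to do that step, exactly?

Your duplex already carries a label, so the easiest route would be to image it in the sizing gel. The question is whether it stays with the protein. Glutaraldehyde links lysines well but couples poorly to duplex DNA, and SDS normally destroys binding. However, fixation also braces the protein, and a p53 tetramer stitched together around its site may keep the duplex trapped without a covalent bond. Your unheated samples and cold run favour that. I think enough retention to detect is plausible, though I would not count on it being complete.

Could free DNA mislead you? A 20 bp duplex should run far ahead of tetramers. Could the dye stick to protein, or fixation catch bystander DNA? Either could, but your mutant should reveal that background.

Then there are the other colours in the experiment. Coomassie fluoresces strongly in the near infrared when bound to protein, so scanning after staining could make every rung appear to contain DNA. Bromophenol blue also fluoresces around the 700 nm channel. Those signals are avoidable, and they determine the order of operations.

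I would therefore incubate the labelled duplex with normal protein and, in parallel, with an equal amount of mutant. Fix as planned, add SDS buffer without blue tracking dye at room temperature, and run at 4°C without ever heating. Scan the wet gel immediately in your dye's channel, before any gel fixing or staining. Then stain that same gel for protein, image it again and align the pictures using the wells and gel edges.

A rung that fluoresces before staining, clearly above its mutant counterpart, very likely includes assemblies that bound DNA in the tube. A dark rung remains unassigned, because it may have lost its duplex in SDS. One extra scan, taken before the protein stain, is the step to add.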